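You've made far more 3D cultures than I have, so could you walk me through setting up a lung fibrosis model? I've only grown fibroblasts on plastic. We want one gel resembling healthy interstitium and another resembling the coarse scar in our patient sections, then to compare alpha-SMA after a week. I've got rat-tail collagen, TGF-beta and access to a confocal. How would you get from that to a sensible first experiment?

I'd keep the collagen at 2 mg/mL and vary fiber size with polyethylene glycol (PEG). Crowding with 8 kDa PEG gives long, thick bundles, while uncrowded collagen forms a fine mesh. Test both with and without TGF-beta.

1. Pilot without cells. On ice, mix collagen with one tenth final volume of 10x PBS, neutralize with NaOH to pH 7.2 to 7.4, and top up with water to 4 mg/mL (2.25 for both gels if your stock is dilute).
2. For scar, mix 1:1 with 8 kDa PEG in PBS. Try concentrations around 200 mg/mL final, a rough estimate of 100% volume occupancy. For the fine gel, use 400 Da PEG at matched osmotic pressure, which crowds little. Set both at 37 °C for an hour and wash twice with PBS. Compare confocal reflectance images with collagen in your patient sections. Healthy lung has bundles too, so for intermediate fibers try 35 to 300 kDa PEG at the same occupancy.
3. Repeat with early passage lung fibroblasts at about 200,000 per mL, using 10x medium and adding cells after neutralizing. Cast 250 µL per well in eight-well glass-bottom chambers. A thin, preset collagen underlayer keeps sinking cells off the glass, which would activate them.
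4. Leave the gels attached, since tension supports alpha-SMA expression. The next day, check viability, as PEG tolerance may vary, and switch to 1% serum with or without 2 to 5 ng/mL TGF-beta1, refreshing every two days. Use three gels per condition.
5. On day seven, fix in 4% paraformaldehyde for 45 minutes, permeabilize with 0.2% Triton, block, and incubate with alpha-SMA antibody overnight. Wash generously, then add secondary antibody, phalloidin and DAPI. Include a control without primary antibody.
6. Take stacks at matched depths and settings, and score the fraction of cells with alpha-SMA in stress fibers, blinded. Repeat in three independent experiments.

TGF-beta should clearly raise alpha-SMA. If untreated cells are already strongly positive, try an earlier passage, since plastic activates them. If gels pull loose, halve the cell density. If PEG harms cells, set plain collagen at about 22 °C for an hour before warming (less if cells sink), though bundles may be smaller.

Both gels will be much softer than scar, and bundling increases stiffness along with fiber width, so either could affect alpha-SMA. If stiffness is your main question, use collagen-coated polyacrylamide at about 1 and 20 kPa.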